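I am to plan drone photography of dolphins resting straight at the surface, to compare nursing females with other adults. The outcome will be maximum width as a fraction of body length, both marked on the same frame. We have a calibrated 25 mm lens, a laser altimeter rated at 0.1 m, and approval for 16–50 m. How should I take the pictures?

Ordinarily I'd go low for detail. I hesitate because sizes calculated from a range become more sensitive to ranging mistakes as the camera approaches. Absolute dolphin lengths are about two to three times noisier from 16 m than from 40–50 m, probably because the effective height error is several times the rating.

Our heights may be just as unreliable, but could that move my outcome? A reading 2% too high enlarges width and length by the same 2%, leaving their ratio untouched. I can simply divide the pixel counts.

Locating the body's edges still matters, especially across the narrow dimension, and more pixels help with that. I'll fly near 16 m, centre each animal, and keep frames with a clear outline.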